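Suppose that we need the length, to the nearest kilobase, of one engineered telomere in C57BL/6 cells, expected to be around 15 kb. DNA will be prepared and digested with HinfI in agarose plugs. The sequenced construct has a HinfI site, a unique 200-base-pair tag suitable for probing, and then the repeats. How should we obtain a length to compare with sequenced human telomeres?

Shearing is the usual worry with long DNA, but the plugs protect against it.

A subtler issue is that a whole object will be measured on behalf of one part. That misleads whenever the remainder is substantial, as when an expert's own landmark errors swell the score used to judge brain alignment software. At natural mouse chromosome ends, HinfI leaves roughly 10 kb of subtelomere on the fragment, making short repeat tracts look much longer.

That bias requires a long stretch without a cutting site. This end has only 0.2 kb between cut and repeats, well within the required precision, and probing the tag leaves the natural ends unseen.

Run an ordinary Southern blot with suitable size markers, probe for the tag, and report the mean fragment length as the telomere's length.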